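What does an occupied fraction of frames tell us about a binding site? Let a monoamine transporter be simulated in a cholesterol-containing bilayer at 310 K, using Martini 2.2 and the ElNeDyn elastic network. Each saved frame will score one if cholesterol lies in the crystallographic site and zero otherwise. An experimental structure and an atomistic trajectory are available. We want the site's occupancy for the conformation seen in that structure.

The natural first move is to average all the scores. But in these simulations a core-facing tyrosine, Y274 in the human dopamine transporter, swings into the membrane, and cholesterol binding changes considerably. If it points inward in a fraction f of frames, the average is

P = fP(in) + (1 − f)P(out),

where P(in) and P(out) are the occupancies in each orientation. We want P(in). Longer sampling makes P more precise without removing the second term, so we must bring f close to one.

Restrain the tyrosine inward throughout equilibration and production. Let x be the distance from its outermost bead to a core backbone bead it faces, and first try V = ½k(x − x₀)², with x₀ from the structure mapped to beads. An internal distance leaves the protein free to tilt and diffuse.

A harmonic well gives a variance of about RT/k. Matching the atomistic standard deviation σ therefore gives k ≈ RT/σ², or about 1000 kJ/mol/nm² for σ = 0.05 nm.

The outward orientation could be real, and this algebra cannot decide that. Confirm that the restrained residue stays inward, then report occupancy with and without the restraint.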